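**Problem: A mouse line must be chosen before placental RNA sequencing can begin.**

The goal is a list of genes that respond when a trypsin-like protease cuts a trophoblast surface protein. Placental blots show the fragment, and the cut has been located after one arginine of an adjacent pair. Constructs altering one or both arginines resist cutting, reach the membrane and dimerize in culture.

**Action:** Build the line with glutamine replacing the mapped arginine alone. Extend the change only if placentas retain substantial cleavage.

**Reason:** Altering both may scarcely reduce cutting further, yet can inactivate the protein despite reassuring culture results. Your gene list would then describe loss of the protein.

**Check before sequencing:** Evidence for this default is limited to one substrate. Assess viability, placental histology and transport in homozygotes, wild types and knockouts of each gene. Reject a line that copies the substrate knockout. One that copies the protease knockout suggests a normal need for cleavage.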